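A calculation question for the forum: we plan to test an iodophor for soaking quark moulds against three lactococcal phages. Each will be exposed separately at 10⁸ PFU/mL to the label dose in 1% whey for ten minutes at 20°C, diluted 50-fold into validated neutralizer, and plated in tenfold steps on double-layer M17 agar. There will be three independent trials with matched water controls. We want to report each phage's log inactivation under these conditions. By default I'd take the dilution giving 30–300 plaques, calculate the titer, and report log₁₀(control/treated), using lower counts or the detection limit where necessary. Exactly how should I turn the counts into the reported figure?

First convert each count to a titer in the exposure mixture by multiplying the plaques by 50 and by the further dilution factor, then dividing by the volume plated. Assuming 0.1 mL is plated, an illustrative 200 plaques at a further 10⁻³ dilution gives a control titer of 10⁸ PFU/mL. A treated count of 60 at 10⁻¹ gives 3 × 10⁵ PFU/mL, so log₁₀(control/treated) is 2.52.

Next consider whether the counts could misrepresent survival. Residual iodine could keep acting or damage the lawn, but dilution into validated neutralizer deals with that. Damaged phages could complement one another or kill cells on the least diluted plate, but that plate receives only about 2 × 10⁵ original PFU among some 10⁷ to 10⁸ cells, so multiple infection should be rare. Whey consumes iodine, but that is part of the stated test conditions, and matched controls account for handling losses.

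Low counts affect precision. When no plate reaches 30 plaques, use the actual count from the least diluted plates and identify it as an estimate. When there are none, one plaque in 0.1 mL of undiluted neutralized sample corresponds to 500 PFU/mL. Against a measured control of 10⁸ PFU/mL, the result is reported as greater than 5.3 logs at that detection limit.

Finally, calculate the log reduction for each trial against its own control, and report the mean and standard deviation of the three values for each phage. If any trial is below detection, give the three individual results with their inequality signs, since a limit cannot be averaged as though it were a measurement.

Nothing in these conditions poses an appreciable risk of biasing the usual calculation, so the proposed method can be used as it stands.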